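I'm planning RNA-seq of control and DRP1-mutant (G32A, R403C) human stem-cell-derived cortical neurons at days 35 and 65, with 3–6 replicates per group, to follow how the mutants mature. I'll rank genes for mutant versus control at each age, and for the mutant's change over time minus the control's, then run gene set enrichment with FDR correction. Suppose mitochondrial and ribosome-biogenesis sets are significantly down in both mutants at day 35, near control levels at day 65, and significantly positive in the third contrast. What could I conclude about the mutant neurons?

It's tempting to read that as the mutants recovering, so let me work out what would produce it. Your third contrast is algebraically the day 65 mutant-control difference minus the day 35 difference. If the first gap is negative and the later one is near zero, it will be positive. It usefully tests whether the gap changed, but doesn't say which group moved.

Suppose a gene set sits at 10 in controls and 7 in mutants on day 35. Mutants could rise to 10 while controls hold steady. Alternatively, controls could fall to 7 while mutants stay where they were. Both give your pattern in all three contrasts, yet in the second case the mutants haven't changed at all.

Is it realistic for the controls to move that much? I think so. These cultures are still maturing between days 35 and 65, and ribosome biogenesis generally declines as progenitors dwindle and neurons mature. Mitochondrial expression is also remodelled, though its direction is harder to predict. Having two mutants agree doesn't resolve this, because both are compared with the same controls.

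Fortunately, the samples you're already planning can settle it. Add day 65 versus day 35 contrasts within each genotype, and plot normalized expression of the genes driving each enrichment for all groups, keeping the two ages balanced across library batches. A rise in the mutants towards stable or rising controls would support transcriptional catch-up. Flat mutants with falling controls would mean that the mutants were low early and the controls came down to meet them. The two gene sets could behave differently.

From the three contrasts alone, you could conclude that both mutants have lower mitochondrial and ribosome-biogenesis gene expression than controls at day 35, and that the gap narrows by day 65. You couldn't yet say that the mutants recover or compensate.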